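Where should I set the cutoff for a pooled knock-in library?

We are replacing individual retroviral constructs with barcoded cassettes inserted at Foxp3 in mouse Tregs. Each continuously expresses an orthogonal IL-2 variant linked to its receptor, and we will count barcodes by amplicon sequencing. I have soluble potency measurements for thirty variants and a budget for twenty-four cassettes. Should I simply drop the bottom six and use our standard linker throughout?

Those six could include your winner. Changing the delivery and readout still leaves a ligand constantly attached to its receptor, and in that arrangement a potent variant can sit near the starved baseline while a weak one supports growth. Proximity promotes binding but says little about how long the receptor remains available.

Spend the budget on six selective variants spanning your entire potency range, each with four linkers that bridge the modeled distance. Vary linker composition as well as length, since the best choice depends on the ligand.

Remove cytokine and sequence on days one and five. Score each cassette as its day-five barcode fraction divided by its day-one fraction.

That score is only relative, so retest the leaders individually against starved and fed cultures. Look for enrichment of edited cells, Bcl-2 expression, dye dilution, and phospho-STAT5 both when expression begins and around day three. Check unedited neighbors too, as stimulation between cells can blur a pooled ranking.

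Support for reversed rankings is limited to one mouse receptor system. Keep strong variants among your six so that you can see which way yours fall.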